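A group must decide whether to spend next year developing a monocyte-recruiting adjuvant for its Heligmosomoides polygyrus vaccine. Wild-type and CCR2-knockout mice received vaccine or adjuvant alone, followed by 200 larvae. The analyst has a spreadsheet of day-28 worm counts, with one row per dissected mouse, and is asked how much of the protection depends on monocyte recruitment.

A day-28 count arises only when a mouse lives through days 7–9, when larvae break out of the gut wall. Unvaccinated CCR2 knockouts can die then with intestinal bleeding, while vaccinated knockouts survive and clear their worms.

Each spreadsheet average is therefore a mean among survivors. Since protection = 1 − (vaccinated mean / control mean), losing some knockout controls may bias the denominator, and losing them all leaves it undefined. The rate of loss is poorly established, so first reconcile the rows with the cage records and tabulate survival beside burden.

If that group is largely missing, drop the interaction test and never fill the gaps with zeros. Calculate the vaccinated knockout mean minus the vaccinated wild-type mean, with a confidence interval. Wild-type controls confirm infection and can supply a clearly labelled denominator. In any repeat, sample matched mice on days 5–6 for establishment and recruitment.

If both vaccinated groups are near zero, clearance does not need CCR2, so these counts give little support to the adjuvant project. Other macrophages could still matter.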